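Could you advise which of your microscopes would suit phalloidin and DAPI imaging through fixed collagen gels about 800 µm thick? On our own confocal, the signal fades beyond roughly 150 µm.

I can't recommend from a particular product range, but the type that suits this is a confocal with a long working distance immersion objective, and yours may only need a different lens or sample preparation. Look for a 20× to 25× water objective with an NA of 0.8 to 1.0, a working distance of about 2 mm and, if imaging through a coverslip, a correction collar.

The likeliest cause of fading at 150 µm is refractive index mismatch from using an air or oil lens on a watery gel, followed by incomplete staining and then scattering. To distinguish them, cut a stained gel vertically and image the cut face. A dim centre points to staining, while an evenly bright face points to optics. If a water objective then fails to restore the depth, suspect scattering.

For better staining, permeabilise free-floating gels in 0.5% Triton X-100 for an hour, then rock overnight at 4 °C with phalloidin and 1 to 2 µg/mL DAPI. If DAPI fades first, try a far-red nuclear stain such as DRAQ5 with Alexa Fluor 568 phalloidin, since 405 nm light penetrates poorly. Increasing laser power with depth and opening the pinhole to 1.5 Airy units will also help.

For scattering, clear the gel through graded glycerol up to 80% and use a glycerol or multi-immersion objective, checking for shrinkage. Avoid methanol and solvent clearing, which compromise phalloidin staining. Mounting between two coverslips with a spacer lets you flip the gel, so you only need to reach 400 µm from each side.

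If you do need a new instrument, two-photon is best for dense, uncleared gels. Excitation near 800 nm covers DAPI and Alexa Fluor 488 and also shows collagen through second harmonic generation. Light sheet is better for imaging many cleared gels quickly. Before buying, ask for a full-depth stack of your own gel at a demonstration or core facility.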